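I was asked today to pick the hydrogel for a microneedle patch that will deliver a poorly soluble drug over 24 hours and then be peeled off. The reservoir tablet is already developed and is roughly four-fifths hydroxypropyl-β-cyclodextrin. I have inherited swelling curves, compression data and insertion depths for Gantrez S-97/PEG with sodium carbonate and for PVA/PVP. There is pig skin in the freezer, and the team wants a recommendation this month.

Most people would confirm that both are strong enough when dry and then take the one that swells more. That would lead me to Gantrez. But extra swelling need not deliver extra drug, and none of my data describe a gel soaked in dissolved tablet. Under this much cyclodextrin, Gantrez/PEG can leave its tips in the skin by 24 hours. What I really have to choose is a gel and tablet that work together.

Could I drop the cyclodextrin? The drug needs it to dissolve, so I would probably lose delivery. The gel is the part to change.

I will therefore begin with PVA/PVP. I need an aqueous blend containing, by weight, 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid, which I will cast, dry and crosslink at 130 °C for three hours.

The step I cannot skip is putting each candidate in skin, under our real tablet, for the entire day. Beside each I will run the same tablet made with glucose instead of cyclodextrin. Glucose resembles the subunits but forms no inclusion complexes, so it should help me separate an excipient effect from ordinary swelling or peeling damage.

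I must remember not to wipe anything until I have seen both array and skin under magnification. I could easily mistake a buried tip for deposited drug, so I will compare filled pores with truncated needles. For every replicate I will report 100 × needles missing tips / needles originally present.

Breakage with cyclodextrin alone will make me drop that gel. Breakage with both tablets will send me back to curing, swelling and my own handling. Only the survivors get compared on permeation.

My recommendation should admit that the evidence behind this worry is slim and the mechanism unproven. I also do not know when breakage starts, so any shorter wear time would need its own run.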